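A component added for one purpose brings all its other properties along, and a control that omits it entirely cannot tell them apart. A transporter in negatively charged lipid vesicles, for instance, may stop in low-salt buffer when calcium is withdrawn. This resembles regulation, but magnesium restores transport equally well. The membrane probably just needs doubly charged ions.

Similarly, forcing a fly's clock cells to make an enzyme can redistribute its activity between day and night. The parental controls make no extra protein, so the enzyme seems responsible. Unrelated proteins can cause the same shift, however, possibly by taxing the cells' protein upkeep.

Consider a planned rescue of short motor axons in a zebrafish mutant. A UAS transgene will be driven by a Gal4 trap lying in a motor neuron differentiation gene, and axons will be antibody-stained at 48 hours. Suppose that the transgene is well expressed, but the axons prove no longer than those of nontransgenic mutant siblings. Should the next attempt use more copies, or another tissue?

The trap is there to supply Gal4, as calcium was there to supply a signal. It may also disable its host gene and, like the flies' enzyme, impose a burden. The siblings experience neither. If the trap shortens mutant axons while the transgene lengthens them, the two could cancel, and the right tissue would be abandoned.

In this fish, that is a suspicion, and the direction must be measured. There is a precedent, though thinly documented, in Drosophila. One copy of repo-GAL4, a lethal insertion in repo, extends the already elongated nerve cord of GlcAT-P mutants by nearly half, possibly through reduced gene dosage.

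Make neither change yet. Repeat the cross and measure mutants with one copy of the trap and no rescue transgene, alongside rescue animals, plain mutants and wild type. Trap-only versus plain mutants estimates the driver's effect. Rescue animals versus trap-only mutants estimates rescue, and should show longer axons if cancellation is occurring. Until that comparison is made, report only that normal length was not restored.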